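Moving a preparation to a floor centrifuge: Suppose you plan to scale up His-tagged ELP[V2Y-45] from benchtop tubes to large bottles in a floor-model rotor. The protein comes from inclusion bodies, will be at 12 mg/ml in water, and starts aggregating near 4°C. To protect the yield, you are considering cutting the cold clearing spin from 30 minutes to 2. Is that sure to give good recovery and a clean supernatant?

No. It is the right starting point, but its adequacy can't be assumed on a different centrifuge.

If you leave the spin long, you risk throwing away recoverable protein. This construct's transition spans a temperature range, and although most can stay in the cold supernatant, losses grow with time and can reach about a third in 30 minutes. Two minutes can halve that, but some product still pellets, and any cost in purity is unestablished. A large rotor also takes longer to accelerate and stop, so the same timer setting is a different run.

Pre-chill the rotor and bottles. Spin matched portions at 4°C and 17,000 g for 2 minutes and for 30, provided the bottles are rated for that force. Measure their temperatures straight afterward, since warming may drive much of the extra loss, and improve cooling if they have warmed. Save the pellets and compare them with volume-matched supernatants on a gel.

If both runs lose similar, substantial amounts, try re-extracting the pellet in cold water. If the short run loses less, adopt the shortest time that gives acceptable purity.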